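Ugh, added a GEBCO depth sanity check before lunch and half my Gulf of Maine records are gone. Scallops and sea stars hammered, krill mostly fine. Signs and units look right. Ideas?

My best bet is that the check is too strict for bottom dwellers. Scallops and sea stars sit on the seabed, so a rule like "depth must not exceed GEBCO" can fail good records through ordinary scatter, often a whole station at once, while krill usually have water to spare. GEBCO cells are roughly 450 m across, and tow positions and tides add more mismatch. Losing half is plausible on a shelf, but it doesn't happen everywhere, so check the cause.

Plot recorded minus GEBCO depth for the rejects, both positive downward, coloured by dataset.

- If most miss by a few metres to a few tens, add tolerance. Start with 20 m or 20% of depth, whichever is larger, against the deepest cell within about 1 km. Vary it and count how many come back.
- If big misses cluster on banks, ledges or the coast, suspect rounded coordinates or tow start positions. Widen the search radius to match the positional uncertainty.
- If one dataset is far off or stacked on a few points, check for area centroids or placeholder depths and handle it separately.

If the differences look fine but the rows still vanish, check for missing depths, since dplyr's filter() silently drops NA comparisons.

Rerun from the unfiltered data and flag records instead of deleting them. To catch gross errors, separately check for records deeper than 500 m but positioned on the shallow side of that contour, and report both counts. For stubborn coastal cases, compare against NOAA's finer Coastal Relief Model. Give the krill a quick look too, because a bad position passes this test whenever the water is deep enough.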